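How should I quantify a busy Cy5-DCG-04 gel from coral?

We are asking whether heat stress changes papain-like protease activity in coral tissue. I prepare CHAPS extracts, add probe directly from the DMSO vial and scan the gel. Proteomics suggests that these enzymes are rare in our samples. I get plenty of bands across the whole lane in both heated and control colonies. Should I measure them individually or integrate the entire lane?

Neither measurement is safe yet, because most of those bands may not be proteases. What comes out of the vial is an ethyl ester. That suits entry into cells, but in extracts with few targets it can label many other proteins. An inhibitor control exposes this background while leaving it on top of your signal.

The most useful change is to saponify the probe to its free acid immediately before labelling. Combine 2 µl of 1 mM probe with 16 µl of water and 2 µl of 100 mM NaOH, giving 10 mM base and 10% DMSO. Leave it in the dark at room temperature for one hour. Longer exposure risks the dye and epoxide.

Add 0.5 µl per 50 µl of extract in 50 mM sodium acetate, pH 5.5, with 2 mM DTT. After an hour in darkness, heat in reducing SDS buffer and run the gel.

Evidence for the improvement is qualitative and not from coral. Check treated against untreated probe at equal loads, with and without a 30-minute preincubation in 10 µM E-64. Then quantify only the inhibitor-sensitive bands.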